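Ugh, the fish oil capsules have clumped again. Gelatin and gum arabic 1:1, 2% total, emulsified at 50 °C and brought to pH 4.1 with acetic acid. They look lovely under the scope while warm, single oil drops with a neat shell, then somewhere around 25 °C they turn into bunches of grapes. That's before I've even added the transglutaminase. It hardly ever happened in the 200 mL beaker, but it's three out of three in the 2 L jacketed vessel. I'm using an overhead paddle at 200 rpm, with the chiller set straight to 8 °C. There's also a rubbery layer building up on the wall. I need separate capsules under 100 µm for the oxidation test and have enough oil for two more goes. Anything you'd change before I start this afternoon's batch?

I'd change the cooling first. With the jacket at 8 °C, coacervate gels on the wall, giving you that rubbery layer, while the shells pass through their tacky stage at around 25 °C in a poorly mixed bulk. The paddle probably isn't turning over 2 L as well as your beaker was stirred, so capsules that touch stay together.

Start with a clean vessel and keep the jacket only about 5 °C below the batch. You can reach 35 °C fairly briskly, then cool at about 0.2 to 0.3 °C per minute to 15 °C before going down to 10 °C. Hold there for at least an hour. Add the transglutaminase once the shells have set, and keep stirring, staying below about 20 °C during crosslinking.

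Before you reach 35 °C, raise the stirring until the whole batch circulates without drawing in air, perhaps 300 to 400 rpm. Use a pitched-blade impeller about a third of the way up the liquid if you have one. A nitrogen blanket is worthwhile, since the longer run could give your oxidation test a head start.

To get more from this batch, take three 50 mL portions at 40 °C and cool them with stirring while the vessel waits. Leave one alone, dilute one with half a volume of warm water at pH 4.1, and give the third about 0.1% predissolved carboxymethylcellulose at the same pH as an anti-clumping agent. If the untreated one stays separate, the vessel is the problem and you can carry on. If only a treated one does, apply that treatment to the main batch.

Check under the scope every couple of degrees from 30 °C. If grapes appear, rewarm to 40 °C, dilute and cool again, as they often separate before crosslinking. Should that fail, use your last oil in several 200 mL beakers and pool them.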